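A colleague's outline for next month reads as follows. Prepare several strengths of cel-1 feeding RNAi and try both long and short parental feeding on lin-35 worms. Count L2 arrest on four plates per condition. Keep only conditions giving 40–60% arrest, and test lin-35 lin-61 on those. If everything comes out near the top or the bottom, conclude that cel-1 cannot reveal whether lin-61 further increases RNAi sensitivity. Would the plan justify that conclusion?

It would not, because the filter rejects a condition that works. With OD600-matched cel-1 and vector cultures mixed 2:1 and fed to adult mothers for 24 hours, lin-35 gives about 5% arrest, yet roughly half of the double's progeny arrest.

Adopt that procedure whole. Work at 20°C, rear on OP50, start feeding with first-day gravid adults, and follow with a 4-hour lay on fresh plates of the mixture. Remove the adults and score when each genotype's vector control is adult. Drop the 40–60% rule and test the double beside both singles.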